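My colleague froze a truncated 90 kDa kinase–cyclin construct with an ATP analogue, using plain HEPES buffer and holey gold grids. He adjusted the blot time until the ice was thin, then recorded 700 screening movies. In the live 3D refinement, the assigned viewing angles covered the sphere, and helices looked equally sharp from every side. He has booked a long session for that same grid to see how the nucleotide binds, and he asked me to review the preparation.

The preparation is sound, and he should collect as booked.

Small kinase–cyclin complexes sometimes freeze with nearly every particle facing the same way, probably because one surface adheres to the air–water interface. The angular plot then shows a tight cluster, and the density smears along the dominant viewing direction. In that situation, it is worth refreezing with about 200 µM of a short, lysine-rich additive peptide and screening again before committing microscope time.

His screen shows that this has not happened. The angles cover the sphere and the helices are sharp in every direction, on the very grid he intends to use. An additive would have no missing views to supply, and it would introduce another molecule to rule out when interpreting density near the active site. Tilting would needlessly lengthen the beam's path through the ice.

He can collect untilted at 300 kV, with pixels of about 0.5 Å, 70 electrons/Å² and 0.8–1.8 µm underfocus. He should keep the whole booking, since such a small particle may need tens of thousands of movies.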